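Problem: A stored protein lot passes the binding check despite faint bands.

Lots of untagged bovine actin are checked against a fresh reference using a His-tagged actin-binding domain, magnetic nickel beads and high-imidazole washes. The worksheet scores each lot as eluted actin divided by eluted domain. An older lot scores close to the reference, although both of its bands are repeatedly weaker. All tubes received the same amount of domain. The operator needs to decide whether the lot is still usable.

**Possible cause:** Active actin may help the tagged domain survive washing. A deteriorated lot would then lower both bands, leaving a deceptively normal score. Such retention effects are sparsely documented, so verify this explanation.

**Test:** Process the domain alone and with increasing amounts of each lot in independent replicates. Use equal domain inputs, bead volumes, washes and loading fractions. Look for domain recovery that consistently follows lot or dose.

**Remedy:** Rescore the lot without the eluted domain in the denominator.

1. Run domain-free blanks for every lot and dose.
2. Read each protein in pmol from its own standard curve on the same gel.
3. Calculate (test actin − test blank) / (reference actin − reference blank) at equal doses.
4. Record domain recovery, including the domain-alone value, in a separate column.

Restore the old worksheet only if domain recovery is indistinguishable with and without actin.

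**Before deciding:** Compare the old and new scores. The new one is only semiquantitative, so confirm any loss of activity with a capture method that does not use metal affinity.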